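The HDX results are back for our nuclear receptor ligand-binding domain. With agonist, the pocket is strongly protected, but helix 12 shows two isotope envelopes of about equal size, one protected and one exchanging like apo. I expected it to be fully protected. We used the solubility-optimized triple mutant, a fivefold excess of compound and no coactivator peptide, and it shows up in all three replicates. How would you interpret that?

My best bet is that agonist binding alone only partly stabilizes helix 12. Many nuclear receptors need coactivator to hold the active position. Two envelopes suggest populations that interconvert slowly relative to labeling, and strong, unimodal pocket protection argues against half occupancy.

I'd consider these explanations, in order:

- The missing coactivator leaves helix 12 undocked in some molecules. Repeat with a five- to tenfold excess of a suitable LXXLL peptide, well above its Kd after dilution. The protected envelope should grow.
- The solubility mutations weaken docking. Check whether any lie near helices 3, 11 or 12, and compare wild type or single revertants. Peptide could rescue this too, so rescue alone doesn't clear the mutant.
- Carryover creates a false protected envelope, even across replicates. Inject a blank after a sample and add washes if needed. A unimodal apo spectrum makes this less likely.

First, inspect overlapping peptides across your existing time course. If the protected envelope converts into the exchanged one, that suggests EX1 opening, and you can estimate its rate. A fixed ratio suggests very slow interconversion or a distinct subpopulation, so check intact mass and SEC.

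Then run apo, agonist and agonist plus peptide together, ideally with wild type. Fit the envelopes separately, since one centroid hides the effect.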